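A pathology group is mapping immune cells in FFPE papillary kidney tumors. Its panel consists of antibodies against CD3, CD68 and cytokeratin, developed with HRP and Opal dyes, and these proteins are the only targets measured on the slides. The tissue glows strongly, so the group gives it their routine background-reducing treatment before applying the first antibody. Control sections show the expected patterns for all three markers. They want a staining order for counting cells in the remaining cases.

The order follows from how the image forms.

Each pixel records deposited dye plus native fluorescence. An alkaline peroxide photobleach can reduce both, so it should precede dye deposition. It can also damage HRP, so it should precede the enzyme.

How early it can go depends on the target. In RNAscope, probes need sufficiently intact RNA, and bleaching before hybridization impairs staining, probably through alkaline degradation. That leaves the interval after AMP3 and before the first HRP reagent, when the amplification trees are already built.

Here, every target is a protein. No signal depends on RNA, so that reason for delaying treatment disappears. The remaining requirement is that the epitopes survive, which the group's controls support.

The usual order is therefore right. Dewax, retrieve and reduce the background during pretreatment, then rinse thoroughly. For each marker, apply the primary antibody, HRP reagent and Opal, stripping antibodies between rounds. Counterstain, mount and count the cells. Check any newly added antibody on treated and untreated sections, since epitopes differ in their tolerance.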